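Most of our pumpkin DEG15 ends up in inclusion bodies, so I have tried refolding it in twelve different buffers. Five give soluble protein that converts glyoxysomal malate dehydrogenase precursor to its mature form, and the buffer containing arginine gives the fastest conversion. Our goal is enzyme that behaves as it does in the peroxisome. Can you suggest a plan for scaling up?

Choose the buffer again, this time using labelled thiolase and glyoxysomal citrate synthase precursors. DEG15 with only general protease activity still matures malate dehydrogenase, so your ranking may reward the wrong form.

Test each fresh refold against both substrates, alongside buffer, inactive enzyme and mature markers. Scale up only a condition that produces distinct, enzyme-dependent mature bands from both. Possibly none will, even with calcium and calmodulin, but do not relax the requirement. Whether refolding can restore native activity is uncertain, and plant-derived dimer would help confirm that your substrates are cleavable.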